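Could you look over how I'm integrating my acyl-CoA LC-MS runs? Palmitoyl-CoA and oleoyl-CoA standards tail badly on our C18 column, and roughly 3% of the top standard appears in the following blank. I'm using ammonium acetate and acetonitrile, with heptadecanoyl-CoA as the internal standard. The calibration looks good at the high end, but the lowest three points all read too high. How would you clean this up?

Fix the carryover before adjusting integration, because 3% of your top standard could swamp the lowest three.

Acyl-CoAs stick through both their phosphates and their chains. If your column tolerates it, switch to about 15 mM ammonium hydroxide in water and acetonitrile, which usually sharpens peaks considerably. Otherwise, try ammonium acetate at pH 8 within the column's limit. Add a high-organic flush and a needle wash of equal parts water, acetonitrile and isopropanol.

After a top standard, run a gradient without injecting. A peak implicates the column, while one appearing only with injected blanks implicates the autosampler. Also check heptadecanoyl-CoA alone for contamination.

Then run standards from low to high, integrate tails consistently and fit with 1/x² weighting, since unweighted fits distort low points. Aim for blanks below 20% of your lowest standard, narrowing the range if necessary.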